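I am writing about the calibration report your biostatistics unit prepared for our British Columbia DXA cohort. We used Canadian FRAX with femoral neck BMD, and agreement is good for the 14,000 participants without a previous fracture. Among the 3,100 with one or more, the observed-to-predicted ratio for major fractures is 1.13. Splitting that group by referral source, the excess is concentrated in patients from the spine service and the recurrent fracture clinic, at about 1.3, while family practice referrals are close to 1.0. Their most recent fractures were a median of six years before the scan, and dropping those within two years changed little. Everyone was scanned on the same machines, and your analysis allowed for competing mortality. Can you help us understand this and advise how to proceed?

The likeliest explanation is that FRAX records previous fracture as yes or no, so it underestimates risk after multiple or clinical vertebral fractures, even old ones and even with BMD entered. Your spine service and recurrent fracture clinic select for exactly those histories. Your checks make recency, scanners and mortality unlikely explanations.

I would proceed in this order:

- Recover the number, site and vertebral severity of previous fractures. Count clinically diagnosed low-trauma fractures, excluding skull, neck, hands, ankles and feet.
- Where all fractures preceded the scan by over two years, multiply major fracture probability by 1.3, once only, for a clinical vertebral fracture or at least two fractures. Multiply hip probability by 1.7 for at least two. Leave other single fractures, including hip, unadjusted. Recent fractures need a separate adjustment.
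- Fit a Poisson model with log adjusted expected fractures as the offset, and see whether the referral effect disappears.
- Audit a sample of incident vertebral fractures against earlier imaging. Specialist follow-up finds more fractures and can recode old ones as new. An excess that persists for hip and forearm fractures argues for real risk.
- If a gap remains, examine falls, glucocorticoid dose and spine BMD that is much lower than at the femoral neck.

Put confidence intervals on the ratios, and tabulate treatment, which may be masking a larger excess. If histories are hard to retrieve, start with the two specialist groups, sampling charts regardless of outcome.

I would keep Canadian FRAX and report calibration by referral source and fracture history, before and after adjustment. The multipliers are provisional, especially for hip and in men, so confirm that adjusted ratios are near 1 before applying treatment thresholds. FRAXplus offers an adjustment for fracture number, but count alone misses the vertebral effect. These patients often qualify for treatment on history alone.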